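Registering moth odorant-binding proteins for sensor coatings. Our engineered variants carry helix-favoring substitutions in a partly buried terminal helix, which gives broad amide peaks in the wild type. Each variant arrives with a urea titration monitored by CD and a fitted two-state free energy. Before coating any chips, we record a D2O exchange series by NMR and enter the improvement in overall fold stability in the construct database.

1. Locate each substitution on the wild-type protection map. Broad peaks and weak protection indicate a labile segment even when it is buried.
2. For such sites, expect little core slowing, and regard exp(ΔΔG_CD/RT) as the probable maximum. CD registers the improved terminal helix, and a two-state fit can credit that improvement to the entire fold.
3. Run variant and wild type on a shared timetable, densest from 0.25 to 3 wild-type core half-lives. Small differences require rates good to about 5%. Keep some late points to catch a large gain.
4. Begin with rapid 1D spectra, because amides near the substitution may respond most but vanish first.
5. Register RT ln(PF_variant/PF_wild-type) from the slowest core amides, where PF is intrinsic rate divided by observed rate. This requires EX2 exchange. List other sites separately, since they include local opening.
6. If CD disagrees, check oligomerization and buffer matching, then test the helix by limited proteolysis. The segmental explanation has only narrow experimental support and needs checking for each construct.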